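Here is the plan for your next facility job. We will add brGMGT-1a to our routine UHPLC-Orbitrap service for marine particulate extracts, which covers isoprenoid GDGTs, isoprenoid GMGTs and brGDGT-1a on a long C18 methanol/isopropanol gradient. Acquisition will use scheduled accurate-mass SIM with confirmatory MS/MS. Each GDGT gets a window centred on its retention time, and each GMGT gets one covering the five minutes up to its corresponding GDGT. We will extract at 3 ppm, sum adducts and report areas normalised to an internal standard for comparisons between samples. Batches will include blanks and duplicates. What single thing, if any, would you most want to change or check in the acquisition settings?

A scheduled SIM trace only shows me ions of the chosen mass that arrive while the window is open. For protonated brGMGT-1a that means about m/z 1019.994, two hydrogens below brGDGT-1a, so I need to consider both a wrong peak and a missing one.

The obvious wrong peak is brGDGT-1b, which has the same formula and cannot be excluded at 3 ppm. However, the bridge between a GMGT's chains suppresses the chain-loss fragments typical of GDGTs, so the planned MS/MS should distinguish them. Summing adducts handles shifts in adduct balance, blanks cover carryover, and an unknown response factor is tolerable because I am comparing normalised areas between samples.

An empty trace troubles me more, because it looks the same whether the compound is absent or elutes outside its window. The five-minute rule presumably works for the isoprenoid GMGTs already in the service, but it assumes that bridging shifts a branched lipid in the same direction and by a similar amount. Retention on C18 depends on shape as well as hydrophobicity, and these skeletons differ in length and methylation. I do not know the offset on this gradient, and nothing in the plan establishes it. I also recall that brGMGT-1a occurs as several isomers, so the window could capture one and miss others. Since it closes at brGDGT-1a, even coelution would clip the peak.

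The existing controls would not expose this. Duplicates would agree, blanks would be clean, the internal standard would look normal, and MS/MS cannot confirm a peak that was never acquired.

The risk I would act on is therefore a false absence or underestimate caused by the inherited retention window. Before the first batch, I would run an extract known to contain brGMGT-1a with its SIM open throughout the gradient, identify the peaks by MS/MS, and set the window from their observed retention times.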